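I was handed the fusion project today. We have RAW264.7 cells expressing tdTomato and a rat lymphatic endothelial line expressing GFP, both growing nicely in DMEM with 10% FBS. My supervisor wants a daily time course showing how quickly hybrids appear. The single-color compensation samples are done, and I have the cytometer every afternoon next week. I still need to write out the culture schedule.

These cells seldom fuse while serum is plentiful, so their maintenance medium would give me an almost flat curve. I will plate on Saturday in 5% FBS purely for attachment. On Sunday, my day zero, I will wash three times and change to serum-free, low-glucose DMEM with 1% BSA and no growth factors. Harvesting parallel wells through Friday should show double-positives climbing toward a third of green cells. Some wells will stay in 10% FBS for comparison, and I will image the rest before harvest, because engulfment can masquerade as fusion.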